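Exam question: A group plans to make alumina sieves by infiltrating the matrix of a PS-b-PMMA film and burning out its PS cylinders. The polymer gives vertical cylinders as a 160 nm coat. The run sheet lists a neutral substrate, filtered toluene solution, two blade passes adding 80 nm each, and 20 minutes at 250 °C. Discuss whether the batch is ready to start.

Model answer: The plan applies knowledge of a seamless film to a laminated one. That is unsafe whenever layers can acquire structure faster than they interdiffuse, because whatever forms first may persist.

The two coats here probably microphase-separate while still distinct. The resulting direction is a fact about this system: PS cylinders in such a double coat lie horizontally. The channels would run along the sieve instead of through it, and poor flow might be blamed on excessive infiltration.

The batch should wait, since matching total thickness does not reproduce a single coat's orientation. The group should reset concentration and blade speed to give 160 nm in one pass, then confirm open channels in a cross-section of one converted sample. Any two-pass alternative needs its own evidence of how an 80 nm layer orders and how two such layers join.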